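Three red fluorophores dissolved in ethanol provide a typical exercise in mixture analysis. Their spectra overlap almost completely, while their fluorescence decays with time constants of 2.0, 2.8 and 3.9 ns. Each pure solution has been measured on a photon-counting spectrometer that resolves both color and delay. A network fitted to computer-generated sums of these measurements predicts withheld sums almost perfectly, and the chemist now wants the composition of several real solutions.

A quick answer could badly overstate one fluorophore and nearly erase another. If each matrix was scaled by one factor, the network may depend on minute spectral differences that actual mixtures fail to reproduce. Withheld sums share the training spectra and cannot expose this.

Retrain on X(λ,t) = M(λ,t)/A(λ), where M is the already summed matrix and A(λ) is each channel's peak height. Omit faint channels, using the same selection and formula for real solutions. As the method is only lightly tested, confirm the gain on mixtures you have made yourself.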